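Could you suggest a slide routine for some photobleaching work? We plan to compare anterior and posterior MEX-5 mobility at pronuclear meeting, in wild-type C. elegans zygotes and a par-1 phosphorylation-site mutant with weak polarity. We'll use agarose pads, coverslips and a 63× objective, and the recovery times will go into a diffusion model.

Your routine will decide whether the cells are under load while they organize themselves. A load that normal cells tolerate can unsettle compromised ones, possibly because a safeguard is missing, so a well-behaved control offers little reassurance.

Here the coverslip supplies the load, and mutants compressed during polarity establishment can give variable results. If that extends to mobility, your model would treat a mounting effect as a property of MEX-5. I can't tell you which way it would err.

So let polarization happen inside the mother. Set up the microscope and a 2% pad before dissecting in M9, then mount and stage immediately in transmitted light. In both strains, bleach only embryos that were between maternal pronuclear migration and meeting when the coverslip touched down. Two visible pronuclei alone don't qualify. Discard younger or uncertain embryos, however convenient it would be to line up the bleach spot while they mature.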